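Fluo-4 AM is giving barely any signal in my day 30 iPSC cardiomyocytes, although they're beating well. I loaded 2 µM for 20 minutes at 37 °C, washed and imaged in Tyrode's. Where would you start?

I'd start with loading, since 2 µM for 20 minutes can be light for a dense day 30 monolayer. Dissolve a fresh vial in anhydrous DMSO, because AM esters hydrolyze in damp stocks. Load 4 to 5 µM with 0.02% Pluronic F-127 in Tyrode's for 30 to 45 minutes at 37 °C, leaving out serum and B-27, which can cleave or bind the dye. Wash, allow 15 to 20 minutes for de-esterification, then image warm in Tyrode's with glucose and 1.8 mM calcium. Loading a second well with your old stock will tell you whether it has gone off.

If the signal starts reasonably bright and fades even in fields you haven't illuminated, suspect efflux. Add 1 to 2.5 mM probenecid during loading and imaging, checking the pH and that beating is unchanged. If you see bright puncta with little cytosolic signal, load at room temperature to reduce sequestration in organelles.

Also confirm that they're still beating on the microscope. Fluo-4 is dim at resting calcium, so cells that have cooled and stopped can look unloaded. Use a standard FITC or GFP filter set, 10 to 20 ms exposures and 2 × 2 or 4 × 4 binning, and judge the intensity trace from a ten-second movie. Avoid ordinary blebbistatin, which is fluorescent and phototoxic under blue light.

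The quickest way to separate these is to add 5 µM ionomycin to a spare loaded well in calcium-containing Tyrode's. Strong brightening means that usable dye is inside, so work on acquisition and recording conditions. Little change points to the stock, loading or retention, provided another green sample looks fine on the same settings.

If fresh dye still disappoints, try Cal-520 AM at about 5 µM for an hour, as it is better retained and usually gives cleaner transients. Once you have signal, reduce the dye as far as you can, because excess buffers calcium and distorts the kinetics.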